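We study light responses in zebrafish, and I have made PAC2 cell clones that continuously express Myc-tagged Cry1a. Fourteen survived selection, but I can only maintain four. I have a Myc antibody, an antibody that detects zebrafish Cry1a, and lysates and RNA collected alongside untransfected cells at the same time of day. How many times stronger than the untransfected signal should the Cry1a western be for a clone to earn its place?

Set no minimum. Cry1a represses Clock-Bmal, which drives cry and per genes. By analogy with mammalian CRY1, losing native Cry1a and protective Per could leave a working clone with less total protein than untransfected cells, despite abundant mRNA. That outcome is not established in zebrafish, so quantify the native and tagged bands to see for yourself. Take every clone with full-length Myc-Cry1a, however faint, into qPCR for a direct target such as per1b. Keep the four that repress it most reproducibly against controls matched for lighting and harvest time.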